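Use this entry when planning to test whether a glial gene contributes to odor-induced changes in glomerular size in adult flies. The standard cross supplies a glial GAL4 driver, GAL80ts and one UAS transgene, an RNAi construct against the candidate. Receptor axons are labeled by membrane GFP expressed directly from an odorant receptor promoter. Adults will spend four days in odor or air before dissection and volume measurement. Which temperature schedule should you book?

Book the ordinary 30°C induction. A gentler schedule is worth trying when olfactory receptor neurons express tetanus toxin, because it can injure their axons even in adulthood and so distort size measurements. This cross induces only RNAi, which leaves that source of injury out of the experiment.

1. Raise the cross at 17°C, so that GAL80ts holds the knockdown off while the antennal lobe develops.
2. Raise a control RNAi cross in the same genetic background. It shows how the glomerulus behaves when the candidate gene is left alone.
3. Collect adults at the age your question calls for, and match ages across groups. No extra waiting period is needed.
4. Move both genotypes to 30°C for odor or air exposure. Warmth can affect the flies by itself, so every control needs the same temperature history.
5. Measure raw volumes from coded stacks, so that expectations cannot influence the outlines and baseline differences remain visible.

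Proceed at 30°C, and judge the knockdown by comparing its odor effect with that of the temperature-matched control.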